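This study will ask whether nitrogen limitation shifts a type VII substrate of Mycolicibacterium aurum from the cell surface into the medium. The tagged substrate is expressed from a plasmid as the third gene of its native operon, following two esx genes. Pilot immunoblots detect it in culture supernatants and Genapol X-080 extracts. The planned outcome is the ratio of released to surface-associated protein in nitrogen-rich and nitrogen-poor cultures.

A substrate that is no longer released can still be detergent-extractable at its normal level. Secretion motif mutants can behave this way, so using one as the blank could push our denominator toward zero and make the ratio meaningless.

The blank will therefore carry the plasmid with its esx pair deleted and its promoter, substrate ribosome-binding site and tagged coding region unchanged. Because this choice rests on sparse, qualitative evidence, it will be validated in each medium. Whole cells, supernatants, extracts and extracted pellets from both strains will be probed for the tag, a lysis marker and an endogenous surface protein. Validation requires ample cellular substrate, none in supernatant or extract, negligible lysis and normal recovery of the surface marker.

Using equal cell equivalents and unsaturated bands, we will calculate the ratio as (test supernatant − blank supernatant) / (test extract − blank extract).

If the blank retains extractable substrate, calculation will wait until a mutant of the responsible secretion system has been examined. The denominator will be called surface-exposed only if intact-cell immunostaining agrees.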